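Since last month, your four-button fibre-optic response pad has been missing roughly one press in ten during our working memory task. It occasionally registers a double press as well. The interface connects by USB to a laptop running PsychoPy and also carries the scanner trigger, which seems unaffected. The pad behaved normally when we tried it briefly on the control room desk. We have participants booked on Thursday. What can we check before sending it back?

The likeliest cause is a marginal light signal from a dirty connector or damaged fibre, which can drop or split presses once the cable is routed into the bore. Clean and reseat the optical connectors, and release any tight bends or pinches.

Then, with the pad in the bore, press each button 50 times into a text editor while someone gently flexes the cable. Failures tied to one button or cable position mean it needs repair.

If that is clean, repeat in your usual PsychoPy task with triggers running. Misses there suggest your code discards presses when checking triggers or clearing events, so read the keyboard once per frame and sort the keys afterwards.

For Thursday, remap to reliable buttons or borrow an MR-compatible pad, and send us the counts if it still fails.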